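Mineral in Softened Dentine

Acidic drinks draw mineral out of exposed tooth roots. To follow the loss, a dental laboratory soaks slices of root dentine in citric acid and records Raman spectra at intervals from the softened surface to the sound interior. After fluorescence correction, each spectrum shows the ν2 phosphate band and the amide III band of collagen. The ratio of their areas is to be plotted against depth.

Collagen-rich matrix adds a shoulder to ν2 near 393 cm⁻¹, covering about 380–410 cm⁻¹. Integrating it makes softened dentine seem too mineralised, while anchoring a baseline on it removes real phosphate.

Instead, fit 375–500 cm⁻¹ with five non-negative Gaussians. Confine an organic component to 388–397 cm⁻¹, and start four phosphate components near 420, 430, 450 and 460 cm⁻¹, restricting their widths so they cannot cover the shoulder. Sum only the four phosphate areas, each 1.0645 × height × full width at half maximum, and divide by the amide III area.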